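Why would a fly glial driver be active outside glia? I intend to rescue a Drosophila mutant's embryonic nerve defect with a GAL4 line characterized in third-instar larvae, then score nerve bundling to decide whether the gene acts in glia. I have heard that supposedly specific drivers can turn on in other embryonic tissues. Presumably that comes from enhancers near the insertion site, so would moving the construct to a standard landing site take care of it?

A driver that is specific at one stage can indeed be active in other tissues at another. If yours supplies the gene to embryonic neurons, they could provide a rescue that you would attribute to glia.

The reason is much less certain than the effect. Nearby enhancers can influence a transgene, but an unexpected pattern does not by itself implicate them. The fragment might instead lack a repressive element, or faithfully report an early phase of its gene's expression. Moving it could help, change nothing, or introduce a different pattern, and the new line would need checking just as the old one does.

Work through these steps before recloning.

1. Define when the gene acts. If you cannot narrow that interval, include all of embryogenesis up to the stage at which you score the nerves.

2. Cross the actual driver stock to a nuclear fluorescent UAS reporter. Match the driver dosage and temperature to those of the rescue cross.

3. Image whole embryos across that interval, beginning somewhat earlier because rescuing protein can persist. Identify glia with an independent marker, and inspect neurons, muscle and epidermis as well.

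4. If expression stays within glia, perform the rescue, including mutants with only the driver and mutants with only the UAS construct.

5. If other cells express the reporter, first try a glial driver built from different regulatory DNA, and put it through the same imaging. If no candidate is clean, use mosaic analysis, where feasible at this stage, to ask whether the defect follows glial genotype.

6. Match the wording to the evidence. Rescue with an unchecked or broader driver is consistent with glial action. Rescue with a driver verified over the relevant stages supports assigning the action to glia.

For this mutant, postpone the landing-site move and set up the reporter cross first.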